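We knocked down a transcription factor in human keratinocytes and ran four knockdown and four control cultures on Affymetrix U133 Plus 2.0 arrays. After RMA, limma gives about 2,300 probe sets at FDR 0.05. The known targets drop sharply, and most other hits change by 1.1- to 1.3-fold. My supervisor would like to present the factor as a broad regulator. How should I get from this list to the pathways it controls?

Hold the pathway analysis until you know whether those modest changes depend on signal intensity. A knockdown that mainly lowers expression is the sort of experiment in which RMA can leave a curved baseline, and that alone could account for most of your hits.

Start by plotting knockdown minus control mean log2 expression against the average of the two. Overlay a lowess curve and color the significant probe sets. Then build a reference r by averaging the middle four of each probe set's eight values, and plot M = x − r against A = (x + r)/2 for every array x. If everything centers on zero, keep your list. A slope, bow or S shape, especially with colored points riding along it, calls for this correction.

1. Set aside the Affymetrix controls and count the remaining rows, N.
2. Convert each array to ranks and find each row's rank variance over all eight arrays together.
3. Cut the (N − 5000)/4 least stable rows. Recompute ranks and variances and cut again until four rounds leave 5,000. Your sharply falling targets shift other genes' ranks, so a single pass would misjudge them.
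4. For each array, fit lowess f(A) to M on those 5,000 alone, with span 0.25. Using the whole array could subtract part of the knockdown effect.
5. See that each fit follows its points. If some intensities are sparsely represented, raise the span toward 0.5 and watch both tails.
6. Interpolate f for every probe set and take x − f(A).

Check that the bends have gone and average within-group variance has dropped, then rerun limma. Compare the two lists before saying "broad regulator," and take the corrected one into pathway analysis. Hits that disappear are unsupported, although only independent measurements can settle them. This approach also needs many unaffected genes throughout the intensity range, and would miss an equal fall in every transcript.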